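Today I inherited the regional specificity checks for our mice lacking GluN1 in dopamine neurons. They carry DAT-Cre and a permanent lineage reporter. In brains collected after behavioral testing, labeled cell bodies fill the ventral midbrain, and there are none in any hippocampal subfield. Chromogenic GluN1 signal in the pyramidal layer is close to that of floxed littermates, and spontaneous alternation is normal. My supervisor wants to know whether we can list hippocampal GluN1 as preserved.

My first question is whether anything could have deleted the gene in these neurons. Where Cre has acted in part of a crowded layer, the expressing cells can keep the stain dark and the behavior normal despite considerable receptor loss. In that situation I would want to test neurons individually for NMDA currents.

Here the lineage reporter is blank in hippocampal cell bodies. It would have retained a mark even from brief developmental Cre activity, and the brains were collected late enough to cover the testing period. The midbrain labeling tells me the reporter works. Switching it on takes one recombination event and knocking out GluN1 takes two, so I have no grounds to suspect a hidden population of deleted cells.

The ordinary comparison will do. I will match section levels, compare mutants and littermates stained in the same batch, and summarize by animal. I will list hippocampal GluN1 expression as preserved, include the reporter images, and report alternation as a separate behavioral result. I do not need to book the recording rig.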